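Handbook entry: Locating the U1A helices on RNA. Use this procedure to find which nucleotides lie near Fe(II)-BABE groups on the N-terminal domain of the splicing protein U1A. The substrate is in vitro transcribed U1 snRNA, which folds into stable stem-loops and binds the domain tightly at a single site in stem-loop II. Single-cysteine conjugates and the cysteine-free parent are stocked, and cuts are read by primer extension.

This RNA is folded and presents one specific site. Dilute nuclear extract can help when a loosely specific protein scatters over unstructured pre-mRNA, probably by covering weak sites. Here it would have little to suppress and would introduce radical scavengers, so use purified components as usual.

1. Refold the RNA in HEPES, KCl and MgCl₂, because recognition depends on the hairpin. Keep glycerol out, since it quenches radicals.
2. Add just enough conjugate to saturate the site, as judged by gel shift. Surplus protein only encourages stray cuts.
3. Prepare a parallel tube with mock-conjugated cysteine-free protein to reveal background cleavage and reverse transcriptase stops.
4. Chill, then add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025% to generate radicals. Leave for 10 minutes on ice.
5. Quench with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, and recover the RNA for extension.
6. Normalize to invariant bands to correct for loading, then divide by the control. Score ratios of at least 2 as strong, and repeat those of 1.2–2 because faint cuts vary.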